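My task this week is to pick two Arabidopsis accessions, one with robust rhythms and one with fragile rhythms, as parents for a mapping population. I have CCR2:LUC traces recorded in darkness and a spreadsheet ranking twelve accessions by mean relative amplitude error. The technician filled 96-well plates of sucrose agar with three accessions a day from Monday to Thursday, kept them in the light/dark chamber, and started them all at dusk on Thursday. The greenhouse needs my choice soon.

This ranking could have me mapping a difference caused by loading day. Extra light/dark cycles in wells can progressively weaken rhythms, putting Monday's accessions at a disadvantage. Averages that omit unfitted seedlings also conceal weakness.

I will rescore each accession as (sum of fitted relative amplitude errors + number of failed fits) / total seedlings, with higher scores meaning weaker rhythms, and plot that against days in wells. Rescoring cannot separate accession from loading day, so before choosing parents I will rerun all twelve at one age, loading late in the light period and recording from that dusk.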